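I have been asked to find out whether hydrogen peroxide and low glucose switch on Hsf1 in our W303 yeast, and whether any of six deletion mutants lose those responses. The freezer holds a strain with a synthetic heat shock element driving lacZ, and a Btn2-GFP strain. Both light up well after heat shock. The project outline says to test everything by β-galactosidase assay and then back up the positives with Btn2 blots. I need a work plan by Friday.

The confirmation rule worries me. Heat only proves that these reporters work for heat. HSE-lacZ can detect peroxide yet barely register starvation, while tagged Btn2 and Hsp26 can do the reverse. I could lose starvation at the screen, lose peroxide at confirmation, and conclude that neither activates Hsf1. So each reporter has to qualify for each stress.

1. I will put HSE-lacZ, Btn2-GFP and Hsp26-GFP into separate strains in every background, with the tags at their own loci. I will measure β-galactosidase per milligram of protein and blot GFP against actin.
2. I will hold cultures at OD600 0.2-0.8, because heat induction fades in denser cultures and basal Hsp26 is high in stationary phase.
3. I will check the new strains with a 20-minute shift from 30°C to 42°C.
4. Most of my effort goes into piloting all three against both stresses in wild type. I will vary peroxide dose and time around 3 mM for 30 minutes, and compare 0.05% with 2% glucose over several hours, expecting slight induction. Mocks get transferred too, since fresh medium changes responsiveness.
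5. I will divide treated signal by matched mock signal and assign each stress the reporters that respond reproducibly.
6. Any one responding reporter gives me a candidate. If all stay flat, I will write "activation not detected."
7. I will mutate the HSEs in each responding promoter to test Hsf1 dependence, since Msn2 and Yap1 also feed into native genes.
8. I will score the deletions with the assigned reporters, using a second stress to show that each still functions. Heat will not always serve, as losing SIR2 can remove the lacZ heat response.

The evidence for these blind spots is thin, their cause is unproven, and results differ between labs. My own pilot decides the assignments.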